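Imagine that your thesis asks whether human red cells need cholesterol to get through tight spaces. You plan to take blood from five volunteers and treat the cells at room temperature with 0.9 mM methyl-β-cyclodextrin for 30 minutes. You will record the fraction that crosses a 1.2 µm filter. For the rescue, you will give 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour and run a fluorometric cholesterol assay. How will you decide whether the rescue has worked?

Put the reloaded cells through the filter as well as the cholesterol assay, and accept the rescue only if both readings are back at untreated levels. With the doses on this slide, you should expect only one to come back. Content recovers completely, but the cholesterol-enriched domains at the cell's rim remain missing, and the cells filter about as poorly as they did when depleted.

Think about where that could lead you. The assay says the cells are repaired, the filter says they are still impaired, and you conclude that cholesterol never mattered. Yet you never restored its distribution. The absent domains might explain the defect, though so might another lasting effect of cyclodextrin, such as phospholipid loss.

Now for the bench work. Start with fresh blood, since about two weeks in EDTA tubes at 4 °C reduces both domains and filterability. Make four aliquots per volunteer. Leave one alone, deplete the second, deplete and reload the third, and give the fourth a cyclodextrin–cholesterol mixture that leaves content unchanged. Wash them, match their cell counts, and take both measurements on all four.

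Look at the fourth aliquot first. If it filters badly, sort out your reagent or handling. If it filters normally, compare the reloaded cells with the untreated ones.

To say anything about domains, you must look at live cells. Label them in suspension with 0.55 µM mCherry-D4, a cholesterol probe, for 25 minutes at 20 °C. Wash, allow four minutes to attach to poly-L-lysine and four more to spread, and count rim and central domains separately. Those pictures do not excuse you from filtering.

So when cholesterol returns and passage does not, write in your thesis that add-back restored content but not filterability. Then try a different add-back dose or duration, and see whether rim domains and function return together.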